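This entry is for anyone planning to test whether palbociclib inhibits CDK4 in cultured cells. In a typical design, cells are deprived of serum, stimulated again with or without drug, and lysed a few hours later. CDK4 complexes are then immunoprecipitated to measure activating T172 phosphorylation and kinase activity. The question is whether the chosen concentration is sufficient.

1. Precipitate cyclin D1 and p21 in parallel, because cyclin D1 alone can hide a working drug. In restimulated HCT116 K7AS cells, palbociclib lowers phosphorylation and activity only in the p21 pull-down of this pair. That result is reproducible but not quantified, and other lines need checking.
2. Report each pull-down separately, since combining them conceals disagreement.
3. Blot lysate for pRb phospho-T826. Its response is known only anecdotally, so confirm that serum raises it and palbociclib lowers it.
4. Set the dose by phospho-pRb. Once that falls, do not increase the dose to remove cyclin D1-associated activity.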